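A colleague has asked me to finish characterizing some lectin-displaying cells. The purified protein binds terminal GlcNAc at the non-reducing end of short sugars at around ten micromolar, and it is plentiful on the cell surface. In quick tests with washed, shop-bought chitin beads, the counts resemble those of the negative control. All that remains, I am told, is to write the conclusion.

I cannot call these cells non-adhesive yet. Short sugars offer their ends freely, whereas solid chitin may expose too few for weak bonds to act together. Before writing, I will split the beads, leave half alone and treat half mildly with chitinase to open up new termini. After rinsing away fragments that would compete, I will retest displaying and control cells on each half. The difference could be almost all or nothing. Since this is not established across lectins or suppliers, I will try several digestion times and state the bead preparation in my conclusion.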